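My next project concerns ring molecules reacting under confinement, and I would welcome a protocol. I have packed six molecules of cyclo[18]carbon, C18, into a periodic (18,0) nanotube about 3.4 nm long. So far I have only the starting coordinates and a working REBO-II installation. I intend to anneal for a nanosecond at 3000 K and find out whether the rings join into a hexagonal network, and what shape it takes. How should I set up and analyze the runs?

Use REBO-II as published and carry out an ordinary anneal. Similar simulations need special treatment when the guests are cyclic hydrocarbons. Their hydrogen stays attached and prevents fusion, so the attractive C–H exponent is raised from 1.4344 to about 1.54 Å⁻¹, with care to preserve enough edge hydrogen for a flat ribbon. Your guests are pure carbon, and your periodic tube has no hydrogen-capped ends. The C–H term never acts, so there is nothing to gain by tuning it.

1. Check the starting coordinates for overlaps, including across the periodic boundary. Close contacts can force reactions in the first few steps.

2. Make the wall flexible and add Lennard-Jones interactions between it and the guests, using ε = 0.00284 eV and σ = 3.4 Å. REBO-II is short-ranged and does not supply this attraction. Minimize the assembled system.

3. Run at constant volume and temperature, setting the time step to 0.1 fs and the thermostat damping to 0.01 ps. Ramp to 3000 K at 100 K/ps and remain there for 1 ns. Going hotter risks damaging the host.

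4. Save frames regularly, and track both the largest connected guest cluster and the number of hexagons. If either is still changing at the end, extend the run or describe the product as unfinished.

5. Minimize the last frame and confirm that the wall is intact. Calculate the mean distance of guest atoms from their best-fit plane, and view the structure, because ring counts alone cannot distinguish a sheet from a cage.

6. Repeat from several independent packings to learn whether the shape is reproducible.

Do not treat a cage or short inner tube as a failure. Carbon with nothing to cap its edges tends to close up and eliminate dangling bonds. Report the shapes as this potential's predictions under your conditions, and avoid translating such hot, brief trajectories into laboratory reaction rates.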